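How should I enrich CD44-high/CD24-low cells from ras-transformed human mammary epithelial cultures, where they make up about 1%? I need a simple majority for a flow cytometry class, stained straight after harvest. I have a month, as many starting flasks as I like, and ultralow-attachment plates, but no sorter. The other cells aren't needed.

Yield is the obvious worry at 1%, but unlimited starting material takes care of that.

Using culture to obtain a cell state becomes risky when you expect the same medium to hold that state in another format. On adherent plastic, mammosphere medium can let these stem-like cells make CD44-low/CD24-high progeny within two weeks, while sorted non-stem cells die. Supplemented 10% serum medium can preserve both for about a month, though experience varies among labs, so check that if you ever expand them attached.

Your plates keep cells suspended, where enrichment works, and losing non-stem cells is just what you want. Use ordinary serum-free mammosphere medium, grow spheres, dissociate them and grow a second round. Expect roughly 70% or more when your class stains them.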